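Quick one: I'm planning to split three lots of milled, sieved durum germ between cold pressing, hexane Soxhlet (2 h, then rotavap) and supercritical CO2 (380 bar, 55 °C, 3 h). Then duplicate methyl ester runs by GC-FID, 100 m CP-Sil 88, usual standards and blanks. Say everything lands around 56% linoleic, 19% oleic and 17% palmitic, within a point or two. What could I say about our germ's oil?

Following the fatty acids from the germ, I start with milling, which lets lipase release some from triglycerides. If my methylation is base-only, those free acids never become esters and drop out of the result. But they would have to be both plentiful and very different in composition to matter. Roughly, losing a tenth of the acids from a pool ten points richer in palmitic shifts palmitic by only one point.

Next comes extraction. Pressing leaves much of the oil in the cake, and neat CO2 leaves most phospholipids behind, while hexane takes some. Still, all three draw mainly on the same storage triglycerides, so recovery can differ greatly with little change in proportions. The column then separates these three esters easily, and their FID responses are similar.

I would say the germ gives a linoleic-rich oil typical of wheat germ, about 56% linoleic, 19% oleic and 17% palmitic as shares of measured fatty acids, and that this major profile holds within a point or two across these three lots and methods. I could therefore choose an extraction method on other grounds, such as cost, yield, tocopherols, acidity or oxidative stability, which need their own assessment.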